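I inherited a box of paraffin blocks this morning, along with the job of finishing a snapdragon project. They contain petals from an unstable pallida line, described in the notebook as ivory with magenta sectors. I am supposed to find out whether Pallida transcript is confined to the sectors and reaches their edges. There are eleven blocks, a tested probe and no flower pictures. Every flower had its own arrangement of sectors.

I need to know which cells were magenta in these particular petals. New flowers cannot tell me, and using the hybridization signal to define sectors would be circular. Even flower pictures would leave me struggling to place a narrow sector on a shrunken slice.

My first thought is that dehydration must have stripped the anthocyanin, making the box useless. But snapdragon colour can last through embedding and only wash out with dewaxing and the in situ steps. The sector map may be sitting in the blocks, and starting the usual protocol would destroy it. I must photograph the sections in paraffin first.

I'll mount and dry a trial ribbon and search it, unstained, under brightfield. I want to see magenta in the epidermis, clean ivory stretches, and sectors that continue through consecutive sections. I'll also check the notebook for eosin, which could obscure them.

If that looks good, I'll cut across sector edges and photograph each section going into the run, with one exposure and one white balance throughout. Each needs an overview, edge details with recognizable cells or veins, and a note of its place and orientation. Nothing enters xylene until I have seen that its pictures are usable.

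After hybridization and development, I'll find and rephotograph those fields. Sense-probe slides will show whether any lingering magenta could fool me. I'll superimpose the pairs by anatomy, reserving a few landmarks to measure the error. Then I'll trace sectors and signal separately and count epidermal cells between their edges in several flowers. Differences within the error go down as unresolved. A coloured cell without signal might just have stopped transcribing.

I am leaning on a qualitative observation, and my predecessor's solvent times may matter. Before claiming agreement to a few cells, I'll compare sector edges with fresh material. If the trial colour is absent or diffuse, I'll need new petals, photographed with veins I can find again.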